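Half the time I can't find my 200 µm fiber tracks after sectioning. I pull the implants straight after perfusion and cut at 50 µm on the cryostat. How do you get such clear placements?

Leave the implants in while the brain post-fixes. Pulling them straight after perfusion lets the still-soft tissue close over a 200 µm track. Put the whole head, with the skin removed and the skull base opened, in 4% PFA at 4 °C for about 24 hours, or up to 48 if your antibodies tolerate it. Then draw the headcap straight out along the fiber axis without rocking it, and sink the brain in 30% sucrose.

Your 50 µm sections are fine, but block the brain so that you cut parallel to the fiber, since an oblique cut turns the track into small, easily missed holes. The track spans only about four sections, so keep every one through the target, in order. The entry hole on the cortical surface tells you when you are getting close, and photographing the block face gives you a record even if a section tears.

Search at low magnification using DAPI and autofluorescence, and take the tip as the flat end of the track in the section where it runs deepest. If tracks are still faint, stain for GFAP or Iba1, which outlines the glial sheath around a chronic implant even after the hole closes. For acute placements, where no scar has formed, coat the fiber with DiI before insertion, provided its red fluorescence won't interfere with your recording.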